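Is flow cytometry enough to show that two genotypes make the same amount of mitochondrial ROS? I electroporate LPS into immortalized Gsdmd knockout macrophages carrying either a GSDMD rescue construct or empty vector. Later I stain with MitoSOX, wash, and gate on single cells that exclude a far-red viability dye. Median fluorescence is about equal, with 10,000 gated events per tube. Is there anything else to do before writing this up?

Yes, because your most affected cells probably never reach the histogram. Rescued cells that rupture are lost as debris, and the viability gate rejects those with open pores. Collecting equal event numbers restores neither group.

Run both lines, mock-treated and stimulated, with and without 5 mM glycine. Add it one hour beforehand and maintain it all the way into the cytometer tube. Glycine lets GSDMD pores operate while preventing rupture, so responding cells can remain measurable. Gate on scatter and singlets, keeping dye-positive cells.

Before harvesting, measure LDH in the medium against unstimulated and fully lysed controls. Proceed only if glycine brings release from rescued cells close to that from vector cells. Otherwise, shorten the incubation or reduce LPS. Your viability dye cannot verify protection because it crosses the pores.

Compare each sample with its matching mock. A higher rescue signal emerging under glycine supports a GSDMD contribution. This extends limited evidence to a different trigger and instrument, so check cell recovery and inspect some cells for nuclear MitoSOX, which the cytometer would also count.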